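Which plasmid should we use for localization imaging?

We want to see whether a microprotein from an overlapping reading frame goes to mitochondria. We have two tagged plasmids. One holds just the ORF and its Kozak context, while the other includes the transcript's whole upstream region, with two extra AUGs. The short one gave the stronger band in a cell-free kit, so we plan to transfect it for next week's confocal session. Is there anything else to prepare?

Best answer: Picking the kit's winner could leave you imaging background. In DNA-transfected cells, ribosomes can miss a trimmed ORF's start, while native upstream sequence can boost output despite its extra AUGs. That advantage may dwindle with mRNA delivery and flip in a kit like yours. Before imaging, mutate the two upstream AUGs in the long plasmid, transfect all three versions into your imaging line, and check transcript levels and immunoblots. Image whichever gives a clear band there. Nobody knows how widespread this behavior is, so keep the short version in the comparison.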